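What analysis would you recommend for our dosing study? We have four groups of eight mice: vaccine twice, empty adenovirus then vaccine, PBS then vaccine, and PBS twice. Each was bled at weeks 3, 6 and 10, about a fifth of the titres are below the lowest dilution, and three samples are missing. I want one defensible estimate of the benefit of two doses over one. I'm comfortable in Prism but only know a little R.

I'd compare vaccine twice with PBS then vaccine at one time point, reporting the geometric mean titre ratio and its 95% confidence interval. Choose the week on biological grounds, such as week 10 for durability.

- If both groups are fully measurable, run Welch's t test on log10 titres in Prism, then back-transform the difference and interval.
- If either has titres below the lowest dilution, use left-censored regression (survreg in R's survival package, with a Gaussian distribution on log titres). Substituting half the limit is best kept as a sensitivity check.
- Omit missing samples without imputing, and report group sizes.

Don't use empty adenovirus then vaccine as your one-dose group: anti-vector immunity, at least with Ad5, usually lowers titres, inflating the apparent benefit. The effect varies between labs and occasionally reverses, so check it against PBS then vaccine in a secondary, two-sided comparison. Plot PBS twice as background, but leave it out of the model.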